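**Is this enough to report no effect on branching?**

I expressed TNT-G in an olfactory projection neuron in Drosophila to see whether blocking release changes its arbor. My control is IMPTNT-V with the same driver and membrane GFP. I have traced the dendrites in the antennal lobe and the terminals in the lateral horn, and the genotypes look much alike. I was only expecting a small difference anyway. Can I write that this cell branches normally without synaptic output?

**Best answer**

You can't yet, because neither group shows you normal branching. IMPTNT-V can alter an arbor slightly and may not be completely inactive. Your groups could match because both have changed.

Rerun the crosses with a third genotype carrying only the driver and GFP, in the same background. Keep your two regions separate. In each, estimate these differences with confidence intervals:

- TNT-G minus GFP-only gives the whole effect.
- IMPTNT-V minus GFP-only gives the shift in your control.
- TNT-G minus IMPTNT-V gives the extra effect of active toxin.

Call the control neutral only if the second interval rules out any shift you would care about. Your "no effect" claim needs the same of the first. If both toxin lines move equally, you can't distinguish residual activity from a nonspecific effect. Should a difference appear, check GFP brightness, and try Kir2.1 before blaming lost activity.

The evidence against this control comes from just one cell type, so yours may be fine. The added genotype is how you find out.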